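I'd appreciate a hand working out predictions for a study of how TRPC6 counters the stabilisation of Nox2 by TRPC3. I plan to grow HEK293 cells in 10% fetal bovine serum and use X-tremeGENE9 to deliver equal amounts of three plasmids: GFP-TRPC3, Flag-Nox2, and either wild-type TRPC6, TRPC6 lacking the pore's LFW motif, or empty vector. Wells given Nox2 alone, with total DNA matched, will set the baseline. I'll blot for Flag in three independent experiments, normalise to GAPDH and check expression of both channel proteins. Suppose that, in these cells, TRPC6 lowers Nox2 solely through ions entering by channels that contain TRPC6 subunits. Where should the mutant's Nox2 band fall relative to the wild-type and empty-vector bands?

The mutant's Nox2 band should be about as strong as the empty-vector band and clearly stronger than the wild-type band. TRPC3 will raise Nox2 above the Nox2-only baseline, wild-type TRPC6 will pull it back towards that baseline, and the mutant will leave it elevated.

Because TRPC3 and TRPC6 form mixed tetramers, it is worth asking whether healthy TRPC3 subunits could give the mutant a working pore and so let it lower Nox2 anyway. That would require the pore to tolerate a defective subunit. However, all four subunits build a single shared pore, and disrupting the LFW motif makes TRPC6 dominant negative, so the channels it joins are silenced. Any remaining channels made only of TRPC3 can still conduct, but they contain no TRPC6 and therefore, on your premise, cannot carry its effect. They are also present in the empty-vector wells.

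Silencing some TRPC3 current should not remove the stabilisation, which rests on TRPC3 binding Nox2. With comparable channel expression, which you are checking, expect Flag/GAPDH to rank as mutant ≈ empty vector > wild type.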